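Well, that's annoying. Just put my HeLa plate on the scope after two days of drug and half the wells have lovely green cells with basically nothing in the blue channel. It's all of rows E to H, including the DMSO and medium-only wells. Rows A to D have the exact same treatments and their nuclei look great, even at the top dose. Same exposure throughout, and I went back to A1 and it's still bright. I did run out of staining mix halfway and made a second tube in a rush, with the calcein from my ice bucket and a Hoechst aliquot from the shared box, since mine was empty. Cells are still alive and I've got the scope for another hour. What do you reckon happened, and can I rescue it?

The second tube almost certainly had little or no working Hoechst, assuming it started at row E, and yes, you can probably rescue it. The shared aliquot may have been a dilute working stock, or Hoechst 33258, which enters live cells much less readily than 33342. It's also easy to miss an addition when rushing.

- Check the label, but borrow a trusted stock of Hoechst 33342 regardless.
- Add it to E to H at the same final concentration as A to D, typically 1 to 2 µg/mL. For about 2 µg/mL, dilute a 10 mg/mL stock 1:500 in warm medium and add 11 µL per 100 µL in the well. Skip washing, which could remove loose treated cells.
- Incubate at 37°C for 15 to 20 minutes, checking a DMSO well at ten. Blue nuclei appearing confirms the mix was at fault.
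- If they're still faint at 20 minutes, go up to 5 µg/mL for another ten.

If time gets tight, capture calcein and brightfield first, since calcein won't survive fixation reliably. Then fix in 4% formaldehyde for 15 minutes and stain with DAPI later.

Compare each half with its own DMSO controls, as the two mixes and staining times will give different intensities. Counts should still be comparable.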